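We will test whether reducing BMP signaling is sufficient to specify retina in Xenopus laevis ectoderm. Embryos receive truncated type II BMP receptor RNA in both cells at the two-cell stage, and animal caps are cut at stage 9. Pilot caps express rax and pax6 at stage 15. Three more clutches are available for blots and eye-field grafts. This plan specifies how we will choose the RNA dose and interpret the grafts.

The usual approach, raising the dose until phospho-Smad1/5/8 disappears, risks overcrediting BMP. This receptor can suppress Activin/Nodal–Smad2 signaling while BMP is only partly blocked, and losing both promotes retina.

We will therefore inject 0, 30, 60, 125, 250 and 500 pg per cell. At stage 15, we will blot 20–75 µg of protein, prepared with phosphatase inhibitors, for phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Remaining activity equals the treated phospho-Smad/loading ratio divided by the sibling control ratio, provided totals stay constant.

Smad2 sets the ceiling. We will choose the strongest BMP inhibition, however incomplete, that leaves phospho-Smad2 within control variation. If no dose qualifies, we will change reagents or report dual inhibition. Grafts will compare control, receptor, 100 µM SB431542 and both together.

Evidence is limited and laboratories disagree, so we will check selectivity in each clutch. Any extension beyond frog caps will compare retina formation with and without Activin/Nodal inhibition, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.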